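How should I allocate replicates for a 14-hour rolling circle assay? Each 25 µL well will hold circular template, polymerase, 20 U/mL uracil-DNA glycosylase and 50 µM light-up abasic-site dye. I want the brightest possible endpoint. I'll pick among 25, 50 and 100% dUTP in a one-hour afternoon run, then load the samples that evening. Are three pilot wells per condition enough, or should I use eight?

Before counting wells, notice that all your candidates are heavy substitutions, and that you'll judge them long before the real finish. Useful output often peaks at a modest setting, because the modification starts to damage the product in ways that a preliminary measure misses.

DNA origami offers an example. Sulfur-modified nucleotides protect these folded particles in serum, but heavy substitution gives particles that misfold and degrade, possibly through weaker pairing, even though the DNA is still synthesised.

Your modification is uracil, and your preliminary measure is the one-hour signal. Dense uracil supplies dye sites quickly, but probably also lets neighbouring dyes quench each other. Eight wells would just make you more confident in a dimmer overnight condition.

In this reaction the ranking reverses: high fractions lead for about 100 minutes, whereas fractions under about 2% are brighter after long incubation. Those figures rest on one template and dye, so spend your wells on range and duration. Run 0, 0.5, 1, 2, 10 and 100% for all 14 hours, with dUTP plus dTTP constant. Subtract the zero control and rank the endpoints. If 0.5% wins, go lower. Then replicate the winner and its neighbours before committing samples.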